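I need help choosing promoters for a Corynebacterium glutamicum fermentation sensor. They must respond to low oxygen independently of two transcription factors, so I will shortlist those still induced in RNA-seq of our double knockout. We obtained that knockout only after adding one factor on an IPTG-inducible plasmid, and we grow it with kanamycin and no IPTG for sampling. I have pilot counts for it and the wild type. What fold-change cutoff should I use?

No cutoff will make that shortlist reliable yet. Uninduced plasmids often make some protein, so a promoter that needs your factor could pass as independent. Kanamycin and plasmid burden can also shift transcription. You may be able to remove all three problems, because a strain that needed help during allelic exchange can still be viable alone. How often that happens is poorly known, so test yours.

Bank it, and dilute several cultures 1:1,000 each day into rich medium containing neither kanamycin nor IPTG. Screen colonies daily for kanamycin sensitivity. Use PCR on the earliest hits to establish that both genes and the vector are gone.

Obtain genome sequences for the ancestor, the banked strain, and the cured isolates. Where another gene has changed, supply an intact, demonstrably expressed copy and see whether growth worsens, which would suggest suppression. Also disrupt it in the ancestor and check your candidate transcripts.

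Repeat the oxygen shift with plasmid-free wild type, singles, and double, omitting both additives and recording growth. Rank promoters by how well they retain wild-type induction. If no reasonably healthy, unsuppressed null is obtainable, quantify the remaining factor and treat rankings from depleted cells as provisional.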